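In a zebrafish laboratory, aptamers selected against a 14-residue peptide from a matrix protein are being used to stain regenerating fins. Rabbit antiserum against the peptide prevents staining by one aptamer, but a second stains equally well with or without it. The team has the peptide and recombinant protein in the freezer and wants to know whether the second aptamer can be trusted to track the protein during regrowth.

**Fourteen residues can accommodate two epitopes. Why does that matter?**

The antiserum may cover only one, so persistent staining need not be off-target.

**How can the team test this?**

They should incubate antiserum-loaded protein A beads with or without peptide, wash, add aptamer, wash again and quantify eluted DNA by qPCR. Peptide-dependent enrichment, absent for the blocked aptamer, supports separate sites.

**What connects the fin signal to the protein?**

Staining with 250 nM aptamer premixed with a 50-fold molar excess of recombinant target should weaken it, while an unrelated aptamer remains unaffected. Additional targets are still possible.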